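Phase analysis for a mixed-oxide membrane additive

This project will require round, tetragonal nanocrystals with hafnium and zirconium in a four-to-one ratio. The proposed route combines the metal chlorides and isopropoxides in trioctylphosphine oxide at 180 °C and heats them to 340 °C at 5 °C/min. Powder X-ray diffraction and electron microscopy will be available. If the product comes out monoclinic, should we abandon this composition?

Rejecting the composition could blame it for the heating schedule. With hafnium alone, this ramp gives monoclinic rods, while adding premixed precursors at 340 °C gives roughly 4 nm dots, tetragonal by diffraction though possibly cubic. That may not carry over to our mixture, so we will run both schedules behind a hood shield, matching reagents and hold times and logging internal temperatures. X-rays will decide phase, because high-resolution imaging can turn dots monoclinic. If both give dots without monoclinic peaks, we keep the ramp. If only hot addition does, we adopt it.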